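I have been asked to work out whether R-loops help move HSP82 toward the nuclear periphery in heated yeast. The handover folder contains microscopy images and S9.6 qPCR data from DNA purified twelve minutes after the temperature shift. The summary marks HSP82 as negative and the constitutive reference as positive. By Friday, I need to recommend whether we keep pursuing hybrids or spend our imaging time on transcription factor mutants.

These numbers describe only the hybrids that were still intact after purification and digestion. At a gene activated so recently, hybrids might have existed and then come apart in the tube. The reference could simply carry sturdier ones. If I drop the hypothesis now, I may discard the real mechanism.

I need to trap the evidence inside cells, which means R-ChIP. I will express FLAG-tagged RNase H1, repeat the shift, and add formaldehyde to 1% while the flasks are still warm. After ten minutes I will quench with glycine, then harvest, lyse, sonicate and pull down FLAG for qPCR.

What would convince me? HSP82 should climb with heat and stand above an intergenic amplicon. It must also beat heated cells carrying empty vector, since busy genes turn up spuriously in ChIP.

That would still show only enzyme occupancy, and the instability explanation has not been measured directly. To connect hybrids with movement, I will ask whether relocation strengthens in a THO mutant and weakens with excess RNase H1. On Friday I will recommend keeping hybrids under consideration.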